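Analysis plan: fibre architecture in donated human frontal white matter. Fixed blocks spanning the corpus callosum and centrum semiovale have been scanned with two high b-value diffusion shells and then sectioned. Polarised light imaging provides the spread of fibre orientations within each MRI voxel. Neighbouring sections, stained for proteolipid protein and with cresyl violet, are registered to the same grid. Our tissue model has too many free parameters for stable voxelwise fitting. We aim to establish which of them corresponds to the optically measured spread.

We will regress the diffusion signal on optical dispersion, myelin density and the cell metrics together. Dispersed white matter tends to contain less myelin, so a slope on dispersion alone also carries a density effect. Fanning and a lower axonal fraction reduce anisotropy similarly, and differ mainly in the spherical mean, which fanning leaves unchanged. A small shift inherited from density can therefore produce a confident verdict that extra-axonal space is replacing axons.

1. We will tabulate optical dispersion, both stained area fractions and cell-stain structure tensor dispersion, and inspect their correlations.
2. Each shell will be reduced to its rotationally invariant l=0 (mean) and l=2 (anisotropy) measures.
3. We will fit Y = Xβ with an intercept, representing baseline signal, and all four centred metrics. This step matters most.
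4. Each metric's signal change will be Δy = βδ, where δ spans its 0.1th to 99.9th percentiles. Bootstrapping voxels will give its covariance C.
5. From about 20,000 parameter sets drawn from fixed-tissue priors, we will perturb each parameter, moving fractions in opposing pairs. We will learn the signal derivative's mean μ and covariance Σ as functions of baseline.
6. Candidates will be scored under Δy ~ N(aμ, a²Σ + C), integrating over positive and negative change sizes a, and then normalised.
7. We will plot measured against predicted patterns and compute their chi-squared distance. Pure dispersion should leave both shell means effectively unchanged. Since even a poor candidate can score nearly 100%, unmatched patterns will be reported as unexplained.

Evidence for this approach is limited, so we will also run each metric alone, where a different winner will signal shared variance. Only one parameter or fraction swap is tested at a time, and unmyelinated axons remain unadjusted for.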